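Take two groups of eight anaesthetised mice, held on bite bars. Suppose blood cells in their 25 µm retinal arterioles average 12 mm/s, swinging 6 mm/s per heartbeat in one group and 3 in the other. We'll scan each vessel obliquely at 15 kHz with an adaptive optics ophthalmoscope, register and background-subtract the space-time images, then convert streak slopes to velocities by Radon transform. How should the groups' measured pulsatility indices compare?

Heartbeat and breathing also move the eye, and cardiac motion would share the rhythm we want to measure. To matter, though, it would have to approach millimetres per second. Under anaesthesia on a bite bar, we expect shifts of roughly a few micrometres over tens of milliseconds, or about 0.1 mm/s. That is only a few percent of even the smaller swing, and registration reduces it further. We should therefore recover the true difference. Taking the swings as peak to trough and dividing by the 12 mm/s mean, we expect pulsatility indices of about 0.50 and 0.25, with the first group twice as pulsatile as the second.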